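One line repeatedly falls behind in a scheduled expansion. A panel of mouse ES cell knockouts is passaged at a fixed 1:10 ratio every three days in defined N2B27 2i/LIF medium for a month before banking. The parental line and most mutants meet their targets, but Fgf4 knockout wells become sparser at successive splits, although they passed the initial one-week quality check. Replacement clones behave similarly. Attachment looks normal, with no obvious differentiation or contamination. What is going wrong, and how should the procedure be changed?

Most likely the knockouts proliferate poorly during prolonged culture in serum-free 2i/LIF. Fgf4-null cells can do this even though MEK is already inhibited, and the reason is unclear. A one-week check can miss this, and fixed 1:10 splits compound it, because cells that expand less than tenfold in three days are reseeded ever more sparsely. Similar behaviour in replacement clones points to the genotype.

Restart from an early vial and maintain them in 2i/LIF supplemented with 10% ES-qualified FBS. Serum may not restore the full parental rate, so count at each passage and split no more thinly than they have expanded, for example 1:4 after fourfold growth. Reseed at about 15,000 to 20,000 cells per cm², and bank as soon as you have enough. Remove the serum at least a day before experiments, and treat the parental controls identically.

If the medium must stay defined, allow for gentler splits and lower yields, and keep a backup in serum. You can try 10 to 25 ng/ml FGF4 with 1 µg/ml heparin, although MEK inhibition may limit the rescue. Excessive ERK suppression could also contribute, so try reducing PD0325901 from 1 µM to about 0.3 to 0.5 µM.

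To distinguish these, compare the current medium, added serum, added FGF4 and reduced inhibitor at equal seeding densities, alongside the parental line. Track cumulative doublings for three to four weeks, and extend your quality check to match. If counted reseeding alone restores growth, dilution was the main problem. If nothing works, expand in serum/LIF and readapt briefly to 2i before use, checking pluripotency markers and karyotype when you bank.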